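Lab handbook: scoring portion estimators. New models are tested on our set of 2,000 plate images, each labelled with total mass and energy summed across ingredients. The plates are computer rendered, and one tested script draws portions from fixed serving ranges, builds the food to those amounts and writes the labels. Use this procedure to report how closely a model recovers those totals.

1. Note where the labels come from. Misrecorded ingredient weights can inflate errors and call for auditing and rescoring. Here the same bounded numbers generate both image and label, so there is no recording step to go wrong.
2. Use the labels as supplied, keeping every plate, because large misses belong to the model.
3. Calculate d as prediction minus label. Report mean(|d|) for typical error and mean(d) ± 1.96 × SD(d) for agreement.
4. Present one evaluation, since there is nothing to correct.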